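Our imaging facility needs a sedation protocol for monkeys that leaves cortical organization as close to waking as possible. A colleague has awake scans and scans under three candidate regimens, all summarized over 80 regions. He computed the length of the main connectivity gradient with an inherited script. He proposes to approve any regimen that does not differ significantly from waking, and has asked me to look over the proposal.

His script uses normalized angle at 10% density, which can miss contraction and so approve a disruptive regimen. Nonsignificance does not demonstrate equivalence anyway.

He should prespecify cosine at 10% as primary, then repeat the embedding with each kernel at 10%, 50% and 90%, raising density across scans if graphs fragment. Tuning alpha would add little. He should report standardized differences from waking within every setting, with confidence intervals, and favour a regimen whose differences stay small throughout. Evidence is too sparse to trust any single pipeline.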